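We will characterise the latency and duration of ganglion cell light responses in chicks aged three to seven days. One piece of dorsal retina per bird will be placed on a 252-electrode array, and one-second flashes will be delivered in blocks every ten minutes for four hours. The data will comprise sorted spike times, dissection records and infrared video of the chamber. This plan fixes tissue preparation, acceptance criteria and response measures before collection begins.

The chief requirement is a rounded piece that has never folded, and this takes priority over electrode coverage. A large square would reach more electrodes, but corners in chick retina tend to set off spreading depression despite elevated magnesium. The resulting depolarisation travels across the tissue, so dropping channels near the edge would not rescue the data.

Preparation will follow this sequence.

1. Under infrared illumination, in oxygenated high-magnesium Ringer, the eye will be opened with the fewest possible cuts, bisected dorsoventrally and cleared of vitreous.
2. A full-thickness slab of roughly 4 by 4 mm will be excised from the central dorsal region, avoiding the pecten, optic disc and area centralis.
3. It will be placed ganglion-cell-side down on filter paper, which will be briefly drained on absorbent tissue. Folds and orientation will be drawn.
4. Sclera, choroid and pigment epithelium will be stripped off, and the retina released under solution.
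5. A piece 2–3 mm in diameter, or smaller to exclude folds, will be cut and fully rounded before transfer. No notches or slits will be made.
6. It will travel by spoon, steadied at the rim with forceps. Gripped tissue will be removed in the chamber without creating angles.
7. A fine brush will position it with ganglion cells facing the electrodes. Fluid will be wicked away and Ringer added from above immediately upon air exposure.
8. About 30 minutes will be allowed for attachment, and perfusion will use normal-magnesium Ringer at 37 °C.

Latency and duration will be measured from each unit's flash-aligned firing histogram, using only pieces with stable responses across blocks and no advancing milky front on video. Exclusions will be reported. Any wave will be traced to its origin, and a corner, fold or grip mark there will guide the next dissection. The contribution of rounding, apart from magnesium and gentle handling, is unquantified, so these checks apply to every piece.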